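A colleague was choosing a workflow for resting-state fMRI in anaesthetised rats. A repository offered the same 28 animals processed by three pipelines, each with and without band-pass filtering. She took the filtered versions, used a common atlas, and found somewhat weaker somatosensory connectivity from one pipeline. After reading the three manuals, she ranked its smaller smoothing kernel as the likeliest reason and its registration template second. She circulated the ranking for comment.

The ranking is premature, because it assumes that everything labelled filtered was filtered. A skipped step would appear in no manual and could produce a modest gap.

She should fetch the unfiltered versions and find each rat's largest absolute difference between variants, pipeline by pipeline. Zero exposes a duplicate. Spectra will show whether power really drops above the stated upper cutoff. She should then recalculate the within-rat gaps in Fisher z with filtering matched across all three pipelines, and report how much survives. Smoothing and registration remain guesses about that remainder until each is varied alone.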